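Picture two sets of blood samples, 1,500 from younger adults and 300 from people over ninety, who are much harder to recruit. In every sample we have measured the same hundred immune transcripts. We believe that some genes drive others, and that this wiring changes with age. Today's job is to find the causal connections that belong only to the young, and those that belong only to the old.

More data reveal fainter edges, so comparing two fitted graphs mistakes some shared wiring for youthful wiring. Should we even up the numbers? Ask first whose edges you're hunting. If they belong to the young, keep everyone, since lost power generally outweighs reduced bias. Bootstrap each cohort at its own size, refit, and take each edge's appearance rate in the young minus that in the old. If they belong to the old, take their bootstrap rate minus the rate in repeated subsets of 300 young people, drawn without replacement. Now you've weakened only the side being subtracted, and the overall ranking is usually as good or better.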